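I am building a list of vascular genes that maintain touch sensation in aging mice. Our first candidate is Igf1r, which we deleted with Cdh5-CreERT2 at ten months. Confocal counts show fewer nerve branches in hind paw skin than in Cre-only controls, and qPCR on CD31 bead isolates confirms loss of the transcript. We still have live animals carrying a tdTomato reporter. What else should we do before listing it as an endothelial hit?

List it as required in Cdh5-expressing cells for now. This driver also recombines the VE-cadherin-positive perineurium around skin nerves, where receptor loss can affect branching. Your beads discarded those cells. That labeling is known from juvenile back skin, so check it in old paws.

1. Induce your reporter animals as before and stain thick sections for CD31 and neurofilament. Examine large bundles plane by plane for tdTomato-positive, CD31-negative sheaths.

2. Sort on tdTomato. Test Igf1r expression and loss in the Pecam1-negative cells, especially those expressing Krt19, Slc2a1, Itgb4 and Perp. If only endothelium loses an expressed gene, your interpretation is reasonable.

3. If the sheath loses it too, invest in a Krt19-CreERT cross, confirming that it labels paw perineurium and spares vessels. Compare branches per labeled nerve with reporter-bearing controls. Wherever you sample hairy skin, match hair stages and check the follicles, which also recombine.

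A matching defect supports perineurial involvement, but sparse deletion makes a negative result inconclusive. Calling the hit endothelial would then take a driver proven to spare perineurium.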